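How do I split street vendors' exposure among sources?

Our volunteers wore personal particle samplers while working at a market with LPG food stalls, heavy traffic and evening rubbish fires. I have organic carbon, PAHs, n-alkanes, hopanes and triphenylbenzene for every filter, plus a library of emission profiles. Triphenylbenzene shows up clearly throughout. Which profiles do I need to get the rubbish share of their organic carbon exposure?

**Best answer:** Alongside the major sources, put LPG in your base chemical mass balance, substituting natural gas if necessary. It has no unique tracer, yet a percent or two of the carbon can carry much of the benzo[ghi]perylene. Leave it out and rubbish may grow by about half to cover the gap, since shared PAHs and alkanes can outweigh triphenylbenzene. Unexplained carbon then falls while fit statistics barely budge, which looks deceptively good.

That magnitude isn't established for personal samples. Check by deleting only gas, comparing every source and looking for overpredicted triphenylbenzene.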